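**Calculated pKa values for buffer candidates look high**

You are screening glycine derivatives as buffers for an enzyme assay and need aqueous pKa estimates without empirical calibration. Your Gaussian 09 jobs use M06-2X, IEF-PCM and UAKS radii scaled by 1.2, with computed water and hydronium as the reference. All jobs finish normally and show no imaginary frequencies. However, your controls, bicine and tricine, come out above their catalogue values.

**Likely cause.** This solvent setup can overestimate amino acid pKa values by a couple of units. Zwitterions and anions have appreciable electron density outside the cavity, and the result depends on how the model handles it. The empirical radii also probably work best near their original calibration settings.

**Remedy.** Try D-PCM with explicit compensation for the escaped charge. For amino acids, expect it to reduce typical error by about 0.5–1 unit.

1. Make sure you have the lowest solution conformer for every protonation state. IEF-PCM/6-31+G* is adequate for optimization and thermal corrections.
2. Repeat the single points using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM section.
3. Find the compensation in the output, together with the cavitation, dispersion and repulsion contributions. This is the essential check, because switching to D-PCM without compensation forfeits the improvement.
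4. Redo water and hydronium with those settings too. Inserting experimental solvation energies can upset the cancellation of errors.
5. Add the thermal corrections and evaluate ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K and 1 M throughout. Apply pKa = ΔG/1.364 − 1.74.
6. Test autoionization with pKw = ΔG/1.364 − 3.48. About 15–16 is normal for this model.
7. Compare both solvent models on your controls and other known buffers, keeping signed errors for amino and carboxyl groups separate. The settings were chosen on ordinary amino acids and may not transfer, so let this check decide.

**Fixes to avoid.** Do not shrink the cavity to pull the numbers down. A van der Waals surface scaled by 1.1 can leave them many units too low. A larger basis usually raises them further, while SMD or CPCM with COSMO radii can be far off in this unfitted scheme. If you later decide to fit an offset, your original IEF-PCM energies may serve just as well.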